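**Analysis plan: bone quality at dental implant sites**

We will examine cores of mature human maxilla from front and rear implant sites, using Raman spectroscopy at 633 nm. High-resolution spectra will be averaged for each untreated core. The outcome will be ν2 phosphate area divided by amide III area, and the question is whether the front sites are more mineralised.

These cores retain their organic matrix, which puts a shoulder on ν2 near 393 cm⁻¹. Counting it would inflate our outcome, and pinning the baseline to it could erase some phosphate.

We will therefore allow no baseline anchors within 380–410 cm⁻¹. Following a recommendation not yet benchmarked against alternatives, we will fit 375–500 cm⁻¹ with four phosphate Gaussians plus one near 392 cm⁻¹. Organic intensity also underlies the band itself and may survive this separation. For every core, the numerator will contain only the four phosphate areas.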